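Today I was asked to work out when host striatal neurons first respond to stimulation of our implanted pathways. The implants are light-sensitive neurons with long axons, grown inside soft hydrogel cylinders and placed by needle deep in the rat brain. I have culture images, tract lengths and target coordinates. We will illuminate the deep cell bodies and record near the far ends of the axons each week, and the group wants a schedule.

My schedule assumes the axons reach the recording site on day zero. If brain enters the descending needle and compacts them, I could mistake the resulting silence for slow synapse formation. Holding the plunger still at release cannot undo that.

So I'll cap the loaded needle with sterile, close-fitting polyurethane tubing, heat-sealed at the end, with the seal trimmed to 0.5 mm and given three axial cuts. It needs a graspable length above the skull and room to slide. After gel rehearsals show that it holds and then tears easily, I'll insert through opened dura, lock the needle at depth, and pull the tubing up to open it. Needle and tubing then come out over a separately clamped plunger.

That means a wider track, for a benefit nobody here has quantified and that has little evidence behind it. I'll therefore collect a few brains right after surgery and compare stained, cleared 2 mm slabs with my culture images, looking for distinct zones and full-span axons. Weekly recordings can follow, with final histology for every rat, since roughly half may lack complete tracts within a month anyway.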